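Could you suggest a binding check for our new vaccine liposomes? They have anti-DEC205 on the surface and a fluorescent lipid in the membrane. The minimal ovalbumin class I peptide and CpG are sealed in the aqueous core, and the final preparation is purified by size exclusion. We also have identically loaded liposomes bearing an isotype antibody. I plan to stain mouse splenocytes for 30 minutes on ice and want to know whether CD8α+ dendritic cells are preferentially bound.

A standard isotype comparison and receptor block will do. Extra work is needed when a minimal epitope or CpG is exposed on an antibody, where it can bind cells independently and leave staining that survives receptor blockade. Your cargo is inside the liposomes and cannot contact cells during a short, cold incubation, so peptide and oligonucleotide competitors are unnecessary.

1. Apply Fc block and include markers for live CD8α+ and CD8α− conventional dendritic cells.

2. Titrate both preparations at matched lipid concentrations, checking that their dye content and antibody density are comparable. Select a dose below the plateau.

3. Pretreat a parallel sample with 100 µg/ml unlabelled anti-DEC205 for 15 minutes, then add the liposomes.

4. Wash, record median fluorescence for each subset and subtract its background without liposomes. Repeat with cells from other mice.

If targeted liposomes stain CD8α+ cells more strongly than CD8α− cells, and blockade lowers that signal towards the isotype level, you can report preferential binding through DEC205.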